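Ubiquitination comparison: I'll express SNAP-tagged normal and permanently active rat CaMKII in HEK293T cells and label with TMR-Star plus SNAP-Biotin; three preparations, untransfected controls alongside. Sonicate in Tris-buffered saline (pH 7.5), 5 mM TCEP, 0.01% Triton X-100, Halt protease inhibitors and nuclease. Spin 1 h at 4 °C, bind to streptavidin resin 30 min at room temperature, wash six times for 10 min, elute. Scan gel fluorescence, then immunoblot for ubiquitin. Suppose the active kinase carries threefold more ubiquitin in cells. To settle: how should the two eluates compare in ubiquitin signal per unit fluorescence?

Expected result: both eluates will probably give weak ubiquitin signal per unit fluorescence, possibly near background. I can't count on recovering the threefold difference.

Reasons: nothing in this buffer stops deubiquitinating enzymes. Most are cysteine proteases that Halt inhibits poorly, and TCEP at pH 7.5 keeps their catalytic cysteines reduced and active. The trace of Triton won't denature them. Is the exposure long enough to matter? They can trim chains within minutes in native lysate, and I'm giving them an hour in the cold plus 30 min at room temperature before washing begins. The covalent TMR label survives all this, so kinase recovery will look fine while its ubiquitin disappears. Treating both samples alike doesn't protect the ratio once both signals approach background, and similar eluates would not mean similar ubiquitination in cells.

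Changes: add about 20 mM fresh N-ethylmaleimide at lysis and omit TCEP, which consumes it. Include EDTA for the metalloenzymes and keep everything cold. Finish SNAP labelling before lysis, because N-ethylmaleimide would block the tag's reactive cysteine.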